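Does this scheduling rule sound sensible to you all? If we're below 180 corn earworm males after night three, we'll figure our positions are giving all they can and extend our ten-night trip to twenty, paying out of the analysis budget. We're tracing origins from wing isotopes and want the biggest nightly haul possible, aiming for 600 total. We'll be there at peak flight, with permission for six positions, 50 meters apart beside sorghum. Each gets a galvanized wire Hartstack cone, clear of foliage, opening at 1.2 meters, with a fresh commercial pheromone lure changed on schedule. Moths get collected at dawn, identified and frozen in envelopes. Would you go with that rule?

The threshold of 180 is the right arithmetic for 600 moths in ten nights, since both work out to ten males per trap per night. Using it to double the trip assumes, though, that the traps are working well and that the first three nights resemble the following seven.

Weather can upset the second assumption, but the first affects every night you pay for. Could those same six positions yield more? Your setup is conventional, and the answer isn't something you could work out from it. It took experiments to show that a bare wire cone can underperform, and that covering it in white cheesecloth can raise the catch of corn earworm males. One possible explanation is that they see a bright trap better against the crop at night. The improvement is sometimes less than half again and sometimes severalfold, and the evidence is fairly thin, so don't budget on a particular gain.

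I wouldn't go with the rule. Bring cloth for all six traps, and wrap the cone and collector of one trap in each neighboring pair, keeping the openings clear. Exchange the two traps in each pair daily, and compare their shares of each night's catch over four nights. If white is ahead, cover the other three. Spend analysis money on more nights only if the better setup still leaves you short of 600.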